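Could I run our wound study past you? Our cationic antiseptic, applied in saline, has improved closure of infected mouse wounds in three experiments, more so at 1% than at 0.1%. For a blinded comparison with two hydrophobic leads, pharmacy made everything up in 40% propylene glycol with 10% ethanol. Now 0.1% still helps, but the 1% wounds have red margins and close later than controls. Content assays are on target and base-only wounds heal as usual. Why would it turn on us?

My best bet is that the new base has made the 1% dose toxic to the tissue. Cationic antiseptics damage keratinocytes and fibroblasts as well as bacteria, and propylene glycol and ethanol can increase penetration and add stress at the wound margin. That fits a base that is harmless alone, a low dose that still helps and a high dose that inflames. Base-only controls cannot reveal such an interaction. Saline may also have been limiting exposure, by running off sooner or, with some antiseptics such as chlorhexidine, by precipitating part of the dose.

The next possibility is that the preparation concentrates as ethanol and water evaporate, leaving an irritant film or deposit at the edges, which a content assay would miss. Poorer bacterial killing is much less likely, given that 0.1% still works.

To separate these, run a small study in uninfected wounds with 0.1%, 0.3% and 1% in each vehicle, plus both vehicles alone, keeping volume and dressing identical. Score redness daily and take margin histology around day three. Injury at 1% only in the new base would confirm a toxic interaction. If those wounds heal normally, compare bacterial counts in infected ones. Beforehand, ask pharmacy to confirm that both preparations use the same salt and concentration basis, compare pH, and assay the saline version after centrifuging. Drying a drop of each on a warm slide will reveal any obvious deposit.

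For the comparison itself, I'd return your antiseptic to saline and judge each treatment against its own vehicle control, preserving blinding with coded syringes and a separate assessor. Keep the antiseptic in the new base only as bridging arms, to show how the vehicle changes its benefit. If mice are limited, prioritise 1%, since the low dose can miss the problem. If the benefit differs by vehicle, treat comparisons across vehicles as ranking formulations rather than compounds.

If you need a common base, try a hydroxyethylcellulose or poloxamer gel with minimal cosolvent, check it against saline at both doses, and recheck killing because excipients can bind antiseptics. Test both leads for tolerability on uninfected wounds too, as the same base could make a good compound look bad.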